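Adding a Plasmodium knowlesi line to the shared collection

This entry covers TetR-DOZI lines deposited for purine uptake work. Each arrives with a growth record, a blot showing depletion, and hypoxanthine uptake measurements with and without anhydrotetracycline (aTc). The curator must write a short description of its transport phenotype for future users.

1. Thaw the unmodified parent too, because a line that grows well on aTc can still have defective transport.
2. Measure initial uptake per cell in both lines, with and without aTc. Match stages, since uptake changes during development.
3. Record each arm as a fraction of the similarly treated parent, because dividing one arm by the other erases shared defects.
4. If both fractions are equally low, enter "The line is impaired on aTc, and withdrawal has no further detectable effect." This stops users from inferring that normal protein levels are unnecessary.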